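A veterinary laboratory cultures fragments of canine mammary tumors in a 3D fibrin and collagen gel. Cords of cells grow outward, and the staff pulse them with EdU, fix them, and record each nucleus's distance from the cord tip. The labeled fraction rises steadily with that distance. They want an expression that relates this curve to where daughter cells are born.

Such a curve arises because EdU marks cells during replication, hours before they divide. If stationary cells pass through the cycle at rate J(x), at distance x from the tip, then S(x) ≈ J(x)·T_S and G2(x) ≈ J(x)·T_G2. With uniform durations T, G2/S is therefore constant.

Now let G2 cells move tipward at speed v. Neglecting random motion, a cell that has spent time a in G2 left S at x + va. Consequently:

births(x) ≈ S(x + v·T_G2)/T_S.

Births thus lie ahead of labeling, and cells accumulating at the tip can even reverse the gradient, depending on its steepness, v, and T_G2.

Two tests follow. First, G2/S should rise tipward, with G2 scored as cytoplasmic cyclin B1 without phospho-histone H3. Two-color FUCCI adds these phases together and loses the contrast. Second, displacement should grow with age. Fix immediately after EdU pulses of 15 to 120 minutes, and look for unlabeled, older G2 cells ahead of labeled ones.

Evidence for drift varies among laboratories, so v could be zero here. Check the predicted births against filmed divisions per cell-hour.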